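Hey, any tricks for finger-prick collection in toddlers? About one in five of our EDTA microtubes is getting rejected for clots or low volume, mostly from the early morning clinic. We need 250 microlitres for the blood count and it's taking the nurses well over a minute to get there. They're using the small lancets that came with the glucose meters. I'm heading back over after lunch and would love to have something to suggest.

Swap the lancets first. Glucose lancets are made for a tiny drop, so the blood clots before the tube fills. Try a high-flow blade lancet suitable for toddlers, no deeper than 1.5 mm.

- Warm the hand for three to five minutes, and encourage a drink beforehand, as morning hands are often cold.
- Prick the side of the middle or ring fingertip pad, across the fingerprint lines, once the alcohol has dried.
- Wipe away the first drop, keep the hand low, and squeeze and release gently without milking or scraping.
- Fill the EDTA tube first, tapping to mix as you go, then invert ten times.

If flow stalls, use a fresh finger and tube, and go venous after two attempts. Having the child on a parent's lap helps a lot.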